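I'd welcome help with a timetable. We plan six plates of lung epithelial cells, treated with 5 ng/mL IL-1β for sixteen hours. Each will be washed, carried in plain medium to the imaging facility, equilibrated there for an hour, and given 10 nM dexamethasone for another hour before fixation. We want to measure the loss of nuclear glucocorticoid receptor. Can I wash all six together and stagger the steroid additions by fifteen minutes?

Your timetable treats the pretreated state as something that can be stored while plates wait their turn. That is unsafe for any induced state whose lifetime hasn't been measured. It may take all night to arise and yet persist only while the inducing signal continues.

Your first plate would be without IL-1β for two hours by fixation, and the last for more than three. Even the steroid hour alone, spent without cytokine, is enough to leave no detectable deficit. I would expect all six to look much like steroid-only controls, and you would spend your booking on an apparent failure of the model. Tightening the stagger wouldn't help.

The reduction you want, about 30%, appears when IL-1β is present overnight and remains during the dexamethasone challenge. You can't count on recovering it by adding cytokine at the last moment either, since co-treatment by itself has no detectable effect and re-addition after a gap is untested. Why both periods are needed is unresolved.

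Stagger the overnight additions by fifteen minutes too, and count transport and equilibration within the sixteen hours, leaving the plates in their cytokine medium. As each plate comes due, exchange that for warm medium with 10 nM dexamethasone and 5 ng/mL IL-1β. Give its steroid-only wells the same exchange without cytokine, and fix one hour later.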